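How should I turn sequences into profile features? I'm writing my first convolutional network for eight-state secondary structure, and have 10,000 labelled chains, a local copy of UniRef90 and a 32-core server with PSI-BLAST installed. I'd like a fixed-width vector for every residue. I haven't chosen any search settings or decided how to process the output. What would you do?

Start by separating what the tool is built for from what you need. An iterative search uses each batch of matches to reach less similar ones. You want information about individual positions in one sequence, and past some point a broader collection probably obscures that, because distant relatives needn't have the same local shape.

Each PSI-BLAST round is one such expansion. If you copy the common recipe, which keeps only the third profile and applies a sigmoid, you may get lower accuracy and blame your network. Early profiles can work better: the first two together can be worth almost two points over the third. Raw scores may also help a little, although the evidence for that is thinner.

Search each full sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, and write the profiles using `-out_ascii_pssm`. Without the last-round flag, the saved profile is a round behind. Allow thousands of hits, and start with the conventional inclusion E-value of 0.001. Check that both files appear, reusing the first for searches that converge early. For each residue, join the two sets of 20 raw log-odds to the one-hot encoding, taking care not to read the percentage columns.

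This doesn't win in everyone's hands. Run a third round on a subset, and use validation chains and several seeds to compare the stack with each single round, and raw scores with sigmoid ones.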